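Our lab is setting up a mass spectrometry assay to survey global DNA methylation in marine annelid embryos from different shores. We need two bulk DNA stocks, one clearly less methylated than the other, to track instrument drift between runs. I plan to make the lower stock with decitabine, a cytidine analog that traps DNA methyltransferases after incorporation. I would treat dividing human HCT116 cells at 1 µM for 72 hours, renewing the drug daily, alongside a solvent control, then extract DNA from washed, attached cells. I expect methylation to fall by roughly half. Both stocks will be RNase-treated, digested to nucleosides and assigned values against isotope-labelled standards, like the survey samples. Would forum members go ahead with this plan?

Getting a lower stock depends on the cells continuing to copy their DNA under treatment, since decitabine mostly prevents methylation of new strands. Suppose they don't. Trapped methyltransferases damage DNA, and I know HCT116 has functional p53, so 1 µM could arrest the cells early. The most affected ones might then detach, leaving you to harvest those that took up the least drug.

How far does that argument get, though? The damage itself requires incorporation, so arrest follows replication in the presence of drug, and a little incorporation depletes much of the available DNMT1. These cells normally double in about a day, and nearly all should enter S phase during treatment. Just one round without maintenance methylation would approach a halving. Daily renewal covers the drug's instability, and arrested cells often stay attached. I also know this line as one that demethylates readily. I would expect a smaller DNA yield, but a harvest dominated by untouched cells seems unlikely.

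Could the measurement hide the difference? RNA carries methylcytosine too, but you are using RNase, and ribonucleosides differ in mass from their deoxy counterparts. Incorporated decitabine should replace too little deoxycytidine to distort the denominator appreciably.

Then I wonder whether human DNA is a fair stand-in for annelid DNA, which may have quite different methylation levels and contaminants. That would matter if these stocks calibrated the survey or checked extraction from embryos. But the isotope-labelled standards provide the quantification, and the stocks only have to reveal whether the same material reads differently between runs. After digestion, the nucleosides being measured are identical in both species. Nor can methylation recover once the DNA has been purified.

That leaves the chance that the fall is smaller than you predict, perhaps thirty percent. It would cost you nothing, because you will assign each stock its measured value, and that gap is far larger than ordinary assay scatter.

I am only moderately sure of the halving, but very confident that you will get two clearly distinct stocks. Go ahead as planned.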